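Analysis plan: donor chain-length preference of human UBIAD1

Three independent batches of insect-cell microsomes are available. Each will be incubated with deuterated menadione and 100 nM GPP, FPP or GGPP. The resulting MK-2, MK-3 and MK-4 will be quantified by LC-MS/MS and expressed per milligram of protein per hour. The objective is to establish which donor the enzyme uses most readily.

Each donor will be assayed at 0, 0.1, 1, 10 and 30 mM added MgCl₂. A standard supplement would skew the ranking, because magnesium stimulates microsomal GPP and FPP use up to 30 mM, while GGPP performs best without any added. Fractional MK-4 loss will be calculated as 1 − (supplemented rate / unsupplemented rate). We will report preference under shared and individually optimal conditions, specifying magnesium throughout. Because findings vary among laboratories, we will verify these trends and recheck both magnesium and pH in each preparation.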